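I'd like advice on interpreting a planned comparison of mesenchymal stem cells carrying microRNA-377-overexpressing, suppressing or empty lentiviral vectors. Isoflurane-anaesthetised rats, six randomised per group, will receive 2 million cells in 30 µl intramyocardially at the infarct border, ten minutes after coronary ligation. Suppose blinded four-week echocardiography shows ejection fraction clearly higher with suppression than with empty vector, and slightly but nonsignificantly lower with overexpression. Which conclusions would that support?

The empty-vector group is the appropriate comparator because it shares the surgery, anaesthesia, injection, cell dose and lentiviral transduction. Isoflurane can protect ischaemic myocardium, for example, but all groups receive it, so it would not explain the difference.

Could the suppression group simply have had smaller infarcts? Ligation is variable, and six rats is a small group. However, randomisation makes any imbalance a matter of chance, which the statistical comparison already allows for, and blinding protects the readings. A clear difference is therefore credible, although its size will be imprecise.

The overexpression result is less informative. A small, nonsignificant fall is compatible with either modest harm or no effect, so report the estimate and its confidence interval without claiming a graded response. Ejection fraction also does not identify a mechanism. Attributing the benefit to angiogenesis, cell survival or reduced scarring would require tissue measurements, and all your comparisons are between cell treatments, so they do not measure benefit over no treatment.

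The supported conclusion is that suppressing microRNA-377 in the transplanted cells improves left ventricular systolic function four weeks after infarction, relative to empty-vector cells, in this rat model. Whether overexpression worsens function remains unresolved.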